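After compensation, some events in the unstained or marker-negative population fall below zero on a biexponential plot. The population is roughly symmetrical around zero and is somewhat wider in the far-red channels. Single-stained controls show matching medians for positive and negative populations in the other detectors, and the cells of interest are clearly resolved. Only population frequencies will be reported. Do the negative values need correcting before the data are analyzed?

The negative values need no correction, and you can analyze the data as they are. A symmetrical population around zero, with matching medians in your single-stained controls, is what correct compensation looks like.

The cytometer subtracts a baseline, and compensation then subtracts the estimated spillover from each event. Because every measurement contains noise, cells with little true signal land on both sides of zero. Far-red channels are often wider because fewer photons are detected there and they collect spillover from several dyes, especially tandems. Compensation corrects the average spillover but cannot remove that spread.

For the analysis, I would do the following:

1. Keep the matrix as calculated. Adjusting it by hand to lift events above zero would introduce error.
2. Set the biexponential width for each channel so that the negative population appears as one compact peak, without piling up on the axis. Use the same scaling across samples. This changes the display without altering the measured values.
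3. Extend negative gates far enough below zero to include the whole population. A gate that stops at zero drops real cells and biases frequencies, so check the parent gates too.
4. Place positive gates in the clear gap between populations and apply them consistently. If you later gate a dim marker, use a fluorescence-minus-one control, which captures spread that an unstained sample misses.
5. Report each frequency against a stated parent population, such as live CD45-positive singlets.

Compensation would only need another look if a future run showed a population leaning further negative as another marker became brighter, with its median clearly below that of the double negatives. That suggests overcompensation, and the fix is to recalculate with fresh single stains at least as bright as the samples. A symmetrical funnel that widens with brightness is ordinary spreading.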